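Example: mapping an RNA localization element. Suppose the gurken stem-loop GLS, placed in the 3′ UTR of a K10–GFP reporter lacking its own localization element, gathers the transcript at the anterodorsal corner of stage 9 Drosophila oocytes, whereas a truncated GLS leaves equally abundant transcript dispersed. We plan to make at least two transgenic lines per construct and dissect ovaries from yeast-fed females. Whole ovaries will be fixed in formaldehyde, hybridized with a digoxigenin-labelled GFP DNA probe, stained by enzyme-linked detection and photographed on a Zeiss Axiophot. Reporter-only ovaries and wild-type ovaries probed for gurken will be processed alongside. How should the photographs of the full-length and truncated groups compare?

Let's start with what the microscope has to resolve. A stage 9 oocyte is roughly 100 µm across, and the cap beside its nucleus spans a few tens of micrometres. Enzyme product spreads perhaps a few micrometres, so blurring would have to be about tenfold worse to erase the pattern. Sensitivity should also suffice, since gathering RNA into one corner raises its local concentration, and this chemistry readily shows endogenous gurken.

Now, what differs between our samples besides localization? The gurken control uses another probe against another transcript, so it validates fixation and anatomy without calibrating GFP intensity. Our main comparison, however, uses the same probe, target sequence and abundance, so detection efficiency should cancel. Where might it fail to cancel? Staining saturates and has a visibility threshold, so concentrated RNA can look more plentiful than the same amount spread out. That would mislead us about quantity, but it would not move the signal. Uneven probe penetration should likewise affect both groups, and has no reason to favour the nuclear corner in only one.

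So we expect the full-length photographs to show a dark crescent or cap at the anterodorsal corner, beside the oocyte nucleus, resembling wild-type gurken and clearest in side views. The truncated group should show paler, diffuse staining with no such cap, resembling the reporter-only ovaries. We should see that contrast across independent lines, and we should not read the paler stain as less RNA.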